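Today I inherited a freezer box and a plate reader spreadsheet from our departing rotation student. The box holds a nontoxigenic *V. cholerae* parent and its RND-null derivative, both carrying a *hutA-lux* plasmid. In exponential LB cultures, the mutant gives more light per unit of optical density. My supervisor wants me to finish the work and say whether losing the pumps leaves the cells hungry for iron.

The *hutA* promoter has two relevant inputs: Fur represses it, and CpxR induces it. Since efflux loss activates Cpx in LB, I could see this extra light with perfectly adequate iron. More replicates would not identify its source.

I am tempted to spike in iron tomorrow, but that also shuts Cpx down, presumably by repressing vibriobactin synthesis. Knocking out *vibF* shuts it down as well. I would expect dimmer wells from iron under either hypothesis.

What I really need are *irgA*, *tonB1* and *vibF* fusions, plus *cpxR* deletions of both strains. I will read them beside *hutA* and *cpxP* at matched density and calculate each mutant-to-parent ratio. To trust a flat response, I will also give every strain an hour in roughly 130 µM dipyridyl, with and without equimolar iron.

If several Fur targets remain high without CpxR, I can argue for derepression. If *hutA* rises alone and the gap closes without CpxR, I will write that Cpx explains it and that I found no evidence of iron limitation. That statement would cover only these LB cultures.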